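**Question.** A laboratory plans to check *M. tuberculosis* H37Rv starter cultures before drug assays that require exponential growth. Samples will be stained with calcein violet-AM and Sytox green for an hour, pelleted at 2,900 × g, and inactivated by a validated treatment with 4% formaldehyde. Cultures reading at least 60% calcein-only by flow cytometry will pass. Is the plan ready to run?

**Model answer.** The pass mark leaves generous room for losses during processing. Such allowances are often too large, because killing a specimen need not remove the substance being detected. Pigmented rat eyes, for example, can retain most of a drug through brief formalin fixation, although the reason is unsettled.

The retained substance here is calcein, which marks cells that had active esterases. If little is lost, a mark of 60% will admit cultures that have really declined, and drugs will be tested on cells in the wrong state.

That is the flaw in this plan. Despite the waxy envelope, calcein loads well, and both dyes come through formaldehyde without an extra wash. Healthy exponential H37Rv gives about 90–95% calcein-only and 0–5% Sytox-only. As cells become double-positive with age, the first figure falls to 70–80% after a week and about 60% by day 11.

Raise the pass mark provisionally to about 90%, confirming it locally because the figures come from a single laboratory. Take the calcein threshold from unstained cells, but extend the Sytox boundary around the dual-stained live cluster. When a culture falls short, examine its gates and its age.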